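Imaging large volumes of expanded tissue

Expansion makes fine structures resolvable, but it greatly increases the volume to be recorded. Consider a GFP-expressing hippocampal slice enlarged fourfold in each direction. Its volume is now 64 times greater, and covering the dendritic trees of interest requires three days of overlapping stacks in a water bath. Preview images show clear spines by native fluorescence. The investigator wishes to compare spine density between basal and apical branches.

An acquisition of this length calls for 1% (w/w) EDTP (Quadrol, not EDTA) in both the expansion water and the imaging bath. Gentle illumination alone is insufficient because GFP also loses fluorescence while standing at room temperature. Small spines on the last branches recorded may consequently go uncounted. EDTP increases brightness, modestly slows bleaching and reduces fading during the wait.

Dissolve 1 g EDTP in every 99 g of water, and use this for each exchange and for the chamber. A plain water bath would wash it out. Measure the expansion factor in the final solution, since spine density depends on the corrected branch length. Higher concentrations risk changing specimen dimensions.

The mechanism is unknown, and protection over days is not well quantified. Test neighboring gels with and without EDTP on the intended schedule, including a control matched for pH. For each, divide final by initial background-subtracted intensity, taking the initial reading after equilibration. During the full acquisition, minimize exposure and revisit the starting field to assess any remaining loss.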